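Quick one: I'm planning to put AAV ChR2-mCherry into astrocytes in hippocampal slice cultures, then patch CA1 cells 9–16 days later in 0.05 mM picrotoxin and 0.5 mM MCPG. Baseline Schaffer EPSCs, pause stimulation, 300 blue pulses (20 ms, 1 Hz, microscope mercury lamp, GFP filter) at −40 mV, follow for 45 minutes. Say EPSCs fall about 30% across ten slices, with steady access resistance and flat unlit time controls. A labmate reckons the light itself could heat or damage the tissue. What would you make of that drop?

Start with where the light goes. Your 300 pulses add up to six seconds of illumination over five minutes, a 2% duty cycle. Assuming roughly 1 to 10 mW reaches the slice, that averages 0.02 to 0.2 mW. Most passes through or scatters, and the absorbed part becomes heat that drains into the bath between pulses. I'd estimate warming of a tenth of a degree or less, whereas injury needs several degrees. A little could generate reactive oxygen species, but the GFP filter removes the UV, and this is a modest dose by fluorescence imaging standards. Damage is an unlikely source of a lasting 30% loss.

The light absorbed by ChR2 opens cation channels in whichever cells express it. In astrocytes, that can raise calcium and release glutamate or other transmitters. Potassium and pH shifts should clear long before 45 minutes. MCPG blocks much of the mGluR route, while −40 mV partly relieves the magnesium block of NMDA receptors, so five minutes of low-frequency activation is a plausible way to induce LTD. Expression leaking into neurons could do something similar, but with an astrocyte-selective promoter that's the less likely source. You'd see direct expression in your patched cell as an almost instantaneous photocurrent, and presynaptic expression as short-latency, light-locked EPSCs.

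Finally, the synaptic current could be lost at the pipette or through rundown. Steady access resistance and flat unlit controls address both, assuming those controls get the same pause and step to −40 mV.

I'd read the drop as real long-term depression triggered by activating ChR2 in astrocytes, with heating or damage very unlikely. Confirm that the mCherry is astrocytic, and illuminate a few mCherry-only slices to answer your labmate directly. You'd need an AP5 experiment before calling it NMDA receptor-dependent.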